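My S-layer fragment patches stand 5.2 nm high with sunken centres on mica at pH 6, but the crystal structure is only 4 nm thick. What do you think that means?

Most likely you have a single layer whose apparent height includes something besides protein. A flat double layer should be nearer 8 nm. Assuming you're imaging in liquid, my first suspect is electrostatics: if the tip is repelled more by the protein than by the mica, the step can read a nanometre too high at low salt. Water beneath the patch adds a little, as can domains or glycans missing from the crystal structure, so check what that model includes. If your fragment has a His tag, it is partly positive at pH 6 and may act as a flexible tether, holding the sheet slightly above the mica and letting it bend.

The sunken centres depend on scale. A dip repeating in every unit cell is probably the normal pore or funnel. If each whole patch is dished, the likeliest explanation is that the fragment retains some natural curvature, so its middle sticks while its edges lift. A centre near 4 nm with a rim at 5.2 nm would explain both observations. However, line flattening that includes the patches can also depress their centres, and feedback overshoot can create a rim.

Start with the raw files. Mask the patches, level on bare mica only, and measure rim and centre separately. If the dish disappears, it was processing. Then compare trace and retrace: a rim that swaps sides calls for slower scanning and retuned gains, while real curvature follows the patch when you rotate the scan by 90 degrees.

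Next session, image the same patches at about 100 pN in 50, 150 and 300 mM KCl, staying at pH 6. A height that falls and levels off points to electrostatics, and the plateau is the value to report. Then add 10 mM MgCl2, or CaCl2 if your lattice needs calcium. Rims that settle as adhesion improves support lifted edges.

If 5.2 nm survives all that, check the height calibration on a known small step. With that confirmed, report it as the hydrated height on mica, which need not match the crystal thickness. If the fragment is tagged, a height that changes with linker length would support tethering. Keep the tag for shape measurements, since direct adhesion can hide curvature.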